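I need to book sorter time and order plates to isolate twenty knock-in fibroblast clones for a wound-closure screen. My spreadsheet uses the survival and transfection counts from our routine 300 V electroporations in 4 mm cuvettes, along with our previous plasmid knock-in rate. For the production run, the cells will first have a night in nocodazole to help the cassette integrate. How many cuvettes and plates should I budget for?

Hold the order, because your survival figure will not transfer. Fibroblasts arrested overnight tolerate pulses poorly, and 300 V could leave you with mostly debris for very little extra knock-in.

Get new inputs from a small run. After 15 hours at 0.7 µg/ml, give two 10 ms pulses at 225, 250 or 300 V, expecting about 250 V to suit. Normalize next-day live counts to equally seeded arrested cells that received no pulse, and use whichever voltage leaves the most live transfectants.

Also price a version without pretreatment, using 300 V and 70 µg/ml nocodazole in the cuvette, followed by drug-free plating. It might cut your screening about fourfold, but support is limited to one reporter line and findings between labs conflict. Check it beside DMSO alone, confirming both junctions by PCR and sequencing around day ten.

Then wells needed = 20 ÷ (fraction of wells forming clones × fraction of clones correctly targeted). Divide that by the sortable cells recovered per cuvette to get the cuvette number, and add a margin.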